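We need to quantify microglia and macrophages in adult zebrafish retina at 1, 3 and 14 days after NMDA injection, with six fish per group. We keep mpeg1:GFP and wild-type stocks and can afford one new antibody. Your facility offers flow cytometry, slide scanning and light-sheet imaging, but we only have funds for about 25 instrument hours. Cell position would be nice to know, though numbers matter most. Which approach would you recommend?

I'd buy a zebrafish-validated L-plastin (Lcp1) antibody, stain cryosections from your mpeg1:GFP fish and use the slide scanner. You keep position, and L-plastin catches macrophages that mpeg1 reporters can miss in the first three days after destructive lesions. That gap is uncertain with NMDA, so count L-plastin cells regardless of GFP and report the GFP-negative fraction at each time. L-plastin also labels other leukocytes, so check neighbouring sections with H&E, and report total leukocytes unless macrophages dominate and neutrophils are rare.

Fix overnight in 4% PFA, avoid methanol, and cut at 12 µm. Use a far-red secondary and DAPI. Count four to six spaced central sections per fish, blinded, per millimetre of retina, with vehicle controls at each time. Scanning 36 slides at 20x should take roughly 10 to 15 hours, but time a pilot first.

Flow is better for quick whole-retina proportions, though dissociation loses cells and GFP gating misses dim or negative ones. Light-sheet suits 3D mapping, but would probably exceed your hours.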